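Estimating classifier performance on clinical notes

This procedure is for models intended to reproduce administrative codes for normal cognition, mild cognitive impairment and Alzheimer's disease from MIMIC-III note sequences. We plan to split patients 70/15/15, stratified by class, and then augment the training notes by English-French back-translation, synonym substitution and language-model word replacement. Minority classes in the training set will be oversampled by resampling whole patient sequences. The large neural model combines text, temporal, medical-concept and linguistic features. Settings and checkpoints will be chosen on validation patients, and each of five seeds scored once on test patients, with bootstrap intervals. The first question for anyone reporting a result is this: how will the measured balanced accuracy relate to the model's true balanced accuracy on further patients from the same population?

A large model can memorise its training data, so the first consideration is whether memorisation or the pipeline could raise test scores without any real relationship between notes and labels. That would require test patients, or derivatives of their notes, to influence fitting. Here patients are split first, augmentation and oversampling touch only training data, and checkpoints are chosen on validation patients. Text copied between one patient's admissions stays within one partition. With no true signal, expected balanced accuracy would be one third, however thoroughly the training set was memorised. Augmentation might garble clinical meaning, but any resulting damage would be measured fairly on the untouched test notes.

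The notes may also name the diagnosis outright. That would undermine a claim of early detection, but the stated purpose is to reproduce administrative codes. Further patients from the same population will have the same mentions, so they are legitimate signal.

Precision is the remaining concern, because mild cognitive impairment is probably rarely coded. As a rough illustration, 20 test cases with 70% recall give an uncertainty of about 20 percentage points in that recall, contributing about seven points to balanced accuracy. This widens the interval without shifting the estimate systematically.

The measured balanced accuracy should therefore be an approximately unbiased estimate of true performance on further patients from the same population, with sampling error in either direction. Report the mean across the five seeds, a patient-level bootstrap interval and per-class counts and recalls, describing the result as agreement with administrative codes.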